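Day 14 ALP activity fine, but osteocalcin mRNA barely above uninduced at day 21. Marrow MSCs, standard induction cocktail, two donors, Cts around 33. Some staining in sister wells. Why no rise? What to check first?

Most likely the cocktail is responsible. Human osteocalcin transcription depends strongly on 1,25-dihydroxyvitamin D3, which standard medium lacks, and dexamethasone can suppress it, particularly at 100 nM. Marrow MSCs often show good ALP and some mineral with little osteocalcin at day 21.

Check the qPCR first, since that needs only your existing samples. At Ct 33, genomic DNA or primer dimers can hide a rise, so look at no-RT and no-template controls, melt curves and a positive control such as bone RNA. If reference genes are also late in induced samples, suspect poor RNA recovery from the mineralized matrix. Run IBSP and SP7 on the same cDNA, since a clear rise supports differentiation regardless of osteocalcin.

If the assay is sound, give induced wells 10 nM 1,25-dihydroxyvitamin D3 or vehicle for the last 48 hours, with uninduced wells treated alike. A strong rise shows the gene is responsive, though it does not by itself prove maturation.

If IBSP is flat too, the cultures are probably still immature, and the staining may be nonspecific precipitate, especially if diffuse. Next time, use 10 nM dexamethasone or withdraw it after the first week, add fresh ascorbate at each feed, and sample through day 28 with early-passage cells. Free phosphate can also shift both markers, and beta-glycerophosphate releases it unevenly. This effect varies between labs, so check it by comparing your cocktail with induced wells given no added phosphate or 3 mM sodium phosphate (pH 7.4) instead. Should osteocalcin stay low, rely on IBSP, ALP activity and quantified calcium.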